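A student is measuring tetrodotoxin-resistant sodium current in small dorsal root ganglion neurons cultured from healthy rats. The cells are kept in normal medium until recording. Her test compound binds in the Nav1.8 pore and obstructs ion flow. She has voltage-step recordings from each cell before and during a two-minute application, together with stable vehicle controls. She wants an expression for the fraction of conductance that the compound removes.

Conductance is G = Npγ, the product of surface channel number, open probability and single-channel conductance. Disrupting ankyrin-3 binding appears to reduce N by removing channels added during sensitization, so testing that mechanism in uninjured cultures requires cAMP stimulation first.

This compound instead plugs channels already present. Blocking a fraction f gives Gdrug = (1 − f)Npγ, so f = 1 − Gdrug/Gbefore. Channel number cancels, and resting neurons serve perfectly well. She should calculate each conductance as peak current density/(Vtest − Vrev) at the same voltage and take the ratio, with no sensitization step.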